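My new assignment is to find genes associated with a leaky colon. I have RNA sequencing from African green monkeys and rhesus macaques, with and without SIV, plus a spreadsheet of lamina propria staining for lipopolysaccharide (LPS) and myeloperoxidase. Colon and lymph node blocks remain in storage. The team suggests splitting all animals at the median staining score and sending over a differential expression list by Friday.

These scores arise from uptake, retention and resident cells as well as leakage. Healthy green monkeys outscore healthy rhesus and match some chronically infected ones, despite intact epithelium and almost LPS-free peripheral nodes. A pooled split could therefore give me genes that merely distinguish species.

I will fix the labels first. An animal counts as leaky if staining exceeds its own species' uninfected range, claudin-3 staining reveals epithelial breaks, and its axillary node contains microbial products. Then I will compare expression within species, accepting that perhaps no green monkey qualifies.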